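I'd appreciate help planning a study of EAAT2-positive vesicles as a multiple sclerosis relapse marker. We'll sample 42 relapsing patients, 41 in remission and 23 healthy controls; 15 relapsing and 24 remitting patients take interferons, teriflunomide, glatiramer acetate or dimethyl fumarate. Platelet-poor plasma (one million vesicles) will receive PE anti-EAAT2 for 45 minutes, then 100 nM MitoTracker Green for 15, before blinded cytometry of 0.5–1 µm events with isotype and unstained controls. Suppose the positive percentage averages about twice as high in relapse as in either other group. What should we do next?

The first consideration is medication, since about 36% of relapsing patients and 59% of remitting patients are treated. If therapy lowered EAAT2-positive vesicles, pooling would make relapse look higher. The effect can be bounded: even if treatment abolished these vesicles, with untreated patients alike in both groups, the ratio would be only 64/41, or about 1.55. If treatment halved them, it would be about 1.16. Nor would this readily explain why untreated healthy controls resemble the remission group. The imbalance could shift the estimate modestly, but it is an unlikely explanation for the doubling.

A second consideration is that a percentage depends on its denominator. The same concentration of positive vesicles would give twice the percentage if other vesicles halved during relapse. Nothing suggests such a fall, and inflammation would more plausibly increase platelet and leukocyte vesicles. Conversion to counts per millilitre of plasma would settle this.

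Antibody aggregates could also register in this size gate. However, equal vesicle input and identical staining should give similar background across groups, which would tend to shrink a ratio rather than create one.

The result should therefore be taken as a credible association with relapse and advanced to validation. The existing data should first be used to confirm the difference among untreated patients (27 relapsing and 17 remitting), estimate a treatment-adjusted effect and choose a threshold by ROC analysis. That fixed threshold should then be tested in an independent prospective cohort, sampling the same patients in remission, at relapse before steroids and during recovery, with comparison against MRI activity and serum neurofilament light. Including pseudo-relapses would show whether the marker helps with the real clinical decision.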